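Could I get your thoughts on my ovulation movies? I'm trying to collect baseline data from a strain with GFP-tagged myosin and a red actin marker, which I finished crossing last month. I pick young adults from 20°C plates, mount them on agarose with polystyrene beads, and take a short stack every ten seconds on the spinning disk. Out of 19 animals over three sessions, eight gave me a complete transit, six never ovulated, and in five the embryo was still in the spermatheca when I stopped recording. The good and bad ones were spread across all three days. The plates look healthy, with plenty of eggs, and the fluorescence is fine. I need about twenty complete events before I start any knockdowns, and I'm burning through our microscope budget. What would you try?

I'd suspect the mount first, since compression can stall both ovulation and exit. Try thicker 5% agarose pads, slightly more bead suspension and a sealed coverslip. Use adults about 24 hours past L4 that already carry embryos.

To save money, mount several together and watch in transmitted light, starting fluorescence when an oocyte's nuclear envelope breaks down, about five minutes before ovulation. Allow 20 minutes after entry, and check whether your five unfinished transits simply started late.

If stalls persist, follow a few on a cheaper DIC scope. Normal transits there implicate the lasers, so halve the power and take fewer slices.

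Tagged myosin and actin markers can also impair contraction. Healthy plates and normal spermathecal occupancy don't exclude this, possibly because crawling helps expel embryos, so include both parents and N2, identically mounted, in the DIC test. If N2 stalls, fix the mount. If only tagged animals do, use the healthier single marker.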